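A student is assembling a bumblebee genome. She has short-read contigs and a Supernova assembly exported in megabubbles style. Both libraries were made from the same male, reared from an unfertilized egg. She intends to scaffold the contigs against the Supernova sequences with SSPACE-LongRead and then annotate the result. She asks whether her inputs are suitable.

**Question 1. When does a guide assembly introduce false gene copies?**

It can do so when it represents a locus more than once through different alleles. A megabubbles export from a heterozygous diploid writes out both haplotypes, and a pool probably adds more. Scaffolding can place those alleles at separate positions even if the starting contigs were clean. Such projects need a single, checked pseudo-haplotype from one individual.

**Question 2. Can that happen with this bee?**

No, it cannot. A male bumblebee that develops from an unfertilized egg is haploid, and this male supplied both libraries. There is no second haplotype for the export to write and no other individual to contribute alleles. The export style alone is no reason to reject the guide.

**Question 3. What should she do next?**

She should scaffold as planned, assess contiguity and BUSCO completeness in the ordinary way, and annotate. She needs neither new sequencing nor haplotig purging. If a few genes appear twice, retained alleles cannot explain them, and purging could discard real paralogs.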